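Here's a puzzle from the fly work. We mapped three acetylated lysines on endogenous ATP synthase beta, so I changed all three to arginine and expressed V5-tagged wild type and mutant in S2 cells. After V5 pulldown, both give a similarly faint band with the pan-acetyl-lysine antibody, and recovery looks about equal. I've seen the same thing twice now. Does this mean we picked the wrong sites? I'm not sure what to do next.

No, your sites may well be right. An equally faint band on both proteins more likely means the blot isn't reporting on those lysines. I'd consider these explanations, in this order:

1. The band is background, or the antibody doesn't recognize your sites. Pan-acetyl antibodies have sequence preferences and can bind abundant protein weakly, so try a second one. Beta also runs close to IgG heavy chain, so include a pulldown from untransfected cells. If the band persists, switch to V5 nanobody beads or a light-chain-specific secondary. Competition with acetylated BSA will show whether binding depends on acetylation.

2. The tagged protein is barely acetylated. You mapped endogenous beta, and even a small terminal tag may suppress acetylation, including at distant sites. Mitochondrial acetylation also usually has low occupancy, and S2 cells may differ from the material you mapped. Try 10 mM nicotinamide overnight, or about four days of RNAi against the deacetylase Sirt2. Also check mitochondrial localization, and make sure V5 is C-terminal, since an N-terminal tag can block import.

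3. Other lysines supply the signal. Mapping rarely covers the whole protein, so losing three sites may barely change the total. Look for coverage gaps in your original data.

4. Endogenous beta is coming down too. Each complex has three beta subunits, and the small tag may not separate the two forms clearly. Heat the lysate in 1% SDS and dilute it tenfold into Triton buffer before the pulldown.

Next, I'd run one denaturing pulldown of untransfected, wild-type and mutant cells, each with and without nicotinamide. Include 10 mM nicotinamide and 1 µM trichostatin A in the buffers, and image acetyl-lysine and V5 in separate fluorescent channels. If wild-type signal rises and the mutant's doesn't, your sites account for the regulated acetylation. If both rise, other sites contribute.

V5 may be harmless here, but check alongside by purifying untagged beta from S2 cells under native conditions, through an antibody or tag on a partner that runs well away from it, such as gamma. Compare its acetyl signal per unit beta with the V5 wild type's. If untagged beta is much stronger, express both constructs untagged, deplete endogenous beta with RNAi against a UTR they lack, and purify through the partner.

If everything stays faint, stop blotting and send the two V5 bands and untagged beta for mass spec. That tests directly whether your three sites are acetylated with and without the tag, and which others remain on the mutant. Hold off on more mutants until then.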